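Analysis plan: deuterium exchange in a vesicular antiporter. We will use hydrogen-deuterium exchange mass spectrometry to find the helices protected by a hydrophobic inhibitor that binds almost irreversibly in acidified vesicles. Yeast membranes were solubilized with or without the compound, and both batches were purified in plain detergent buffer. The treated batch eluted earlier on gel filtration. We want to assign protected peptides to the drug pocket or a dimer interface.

The primary comparison will be one purified batch with and without fresh inhibitor (100 µM, in molar excess, two hours on ice). Drug supplied only at extraction may be absent by now, however tightly it binds in vesicles, while purified protein can bind without a gradient.

Earlier elution establishes neither occupancy nor dimerization. A captured yeast complex could cause both the shift and peptide protection, so we will search our spectra against the yeast proteome before assigning interfaces.

Because results differ among laboratories, we will measure bound drug directly in both samples.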